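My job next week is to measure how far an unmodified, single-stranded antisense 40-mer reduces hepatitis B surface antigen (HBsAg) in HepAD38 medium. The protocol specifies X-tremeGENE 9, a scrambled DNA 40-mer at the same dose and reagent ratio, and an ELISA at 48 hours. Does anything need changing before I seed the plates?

The carrier is X-tremeGENE 9, and with DNA this long that matters. Had it been branched PEI, I'd expect even an unmodified, non-targeting strand of 30–40 nucleotides to halve HBsAg, or thereabouts, in these cells, with no warning from carrier-only or DNA-only wells. X-tremeGENE 9 delivers such strands without lowering HBsAg, so I have no reason to swap reagents.

My scrambled control is already properly matched. I'll seed as planned, collect at 48 hours and report the antisense wells' percentage reduction relative to the scrambled wells.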